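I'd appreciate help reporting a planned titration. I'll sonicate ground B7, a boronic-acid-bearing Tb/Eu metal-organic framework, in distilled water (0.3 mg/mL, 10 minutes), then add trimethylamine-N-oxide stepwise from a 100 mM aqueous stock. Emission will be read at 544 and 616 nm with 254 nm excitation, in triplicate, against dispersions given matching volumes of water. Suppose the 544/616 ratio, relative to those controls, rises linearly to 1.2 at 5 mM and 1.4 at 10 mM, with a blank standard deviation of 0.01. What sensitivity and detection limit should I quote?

The normalised ratio rises by 0.2 at 5 mM and 0.4 at 10 mM, so I get a slope of 0.04 per mM from an intercept of 1. Before using it, I want to check whether the amounts involved could distort it.

Reaching 10 mM requires stock equal to about 11% of the starting volume. Dilution affects both emission bands similarly, and your water-matched controls cover any remainder. The concentration axis should use the total volume after each addition, since ignoring it would overstate the top concentration by about 10%.

Could binding sites fill up, or consume much of the analyte? At 0.3 mg/mL, I estimate roughly 1 mM boronic acid groups at most, with perhaps fewer accessible. Tight binding would exhaust those early and flatten the curve well before 10 mM. Your response has the same slope over both halves of the range, which fits weak, unsaturated interaction, so this doesn't undermine the calibration.

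I also consider that TMAO is a weak base in unbuffered water. With a conjugate acid pKa near 4.7, 10 mM would bring pure water to roughly pH 8, and less with dissolved carbon dioxide and the framework present. This could contribute to the response, which matters for claims about mechanism or performance in buffered samples. It doesn't change the measured calibration in distilled water.

I would quote a sensitivity of 0.04 per mM (4% of the control ratio per mM) and a detection limit of 3 × 0.01/0.04 = 0.75 mM, taking the blank deviation to be on the same normalised scale. State that this uses the 3σ/slope convention, in distilled water, with linearity up to 10 mM. The corresponding 10σ quantification limit is 2.5 mM, and including additions near 0.5–2 mM would support the low end directly.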